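No band, so the protein wasn't nearby: that is the hasty reading of BioID, in which an enzyme marks its neighbours with biotin. But a neighbour must also take the mark, and some barely do, possibly for want of exposed lysines.

Immunologists can slip in the same way by reading no cytokine as no recognition. A T cell may recognise normal tissue and release granules without making TNFα, probably because that demands more stimulation. Each test asks two things, and we forget the second.

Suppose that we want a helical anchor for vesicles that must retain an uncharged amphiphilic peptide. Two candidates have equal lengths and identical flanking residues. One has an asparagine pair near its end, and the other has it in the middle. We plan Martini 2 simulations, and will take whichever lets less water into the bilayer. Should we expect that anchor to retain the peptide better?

Our test also asks two things, so it can acquit the guilty. An anchor gets flagged only if it disturbs the membrane and that disturbance fills with water, our equivalent of biotin or cytokine. The central pair could look slightly drier while letting more peptide escape. Results from other groups are mixed, so we must verify this.

Midplane polar residues can lower the crossing barrier simply by depleting lipid tails. Beside your water count, then, tally tail beads in a central slab 1.0 nm thick, out to 2.0 nm from the helix. For retention, favour the anchor that loses fewest relative to polyleucine, and check by free-energy calculation that it leaves the higher barrier.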